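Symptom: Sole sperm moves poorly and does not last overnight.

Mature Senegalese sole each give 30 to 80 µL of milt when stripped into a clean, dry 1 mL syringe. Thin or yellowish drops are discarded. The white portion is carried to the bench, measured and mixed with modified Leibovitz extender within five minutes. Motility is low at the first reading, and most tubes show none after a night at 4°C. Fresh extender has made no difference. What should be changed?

The telling detail is the five minutes that the milt spends undiluted. Stripped sole milt almost always contains urine, even when it looks white. Urine shifts osmolality and pH and appears to activate sperm early, so damage builds up while you sort, carry and measure. Discarding drops wastes usable sperm, and later dilution cannot undo the harm. Have the extender waiting inside the syringe.

1. Before catching the male, load four times his expected yield of extender, using the low estimate. For 30 µL, load 120 µL. Bring it right to the tip and note the reading.
2. Massage the testes gently and repeatedly, then press along the ducts towards the pore.
3. Draw each drop into the extender as it emerges, urine included, and mix gently. Keep the first portion, which may be the most motile, although the evidence is weak.
4. Subtract the preload from the final volume to find the milt volume. Check very small totals by pipette in a microtube.
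5. Top up to four volumes of extender. A reading of 170 µL means 50 µL of milt, so add 80 µL. If there is already too much extender, record the dilution factor as total volume divided by milt volume.
6. Hold the tube over ice, then refrigerate it at 4°C.
7. Activate 1 µL in about 20 µL of seawater and read motility at 30 seconds, in triplicate. Reject samples for little or no movement, whatever their colour.

Expect better starting motility and more tubes surviving storage, although only about a third of the sperm may swim even when fresh. Motility still declines within six hours, so use samples early and retest stored ones. Report both the proportion of samples still motile and the motility among those. The known benefit concerns motility, and milt diluted just after collection can still fertilise well when fresh.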